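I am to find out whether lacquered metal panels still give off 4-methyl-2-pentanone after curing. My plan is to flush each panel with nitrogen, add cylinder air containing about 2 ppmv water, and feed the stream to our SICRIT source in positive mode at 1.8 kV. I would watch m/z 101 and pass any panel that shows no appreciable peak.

Most people would turn off collision energy and trust m/z 101, since this source is supposed to be soft. But in very dry air small ketones mostly fragment anyway, so I could pass a panel that is still releasing solvent. Humid carrier gives mainly the intact protonated molecule. I'll bubble the air through pure water, at 850 sccm in about 1100 sccm total, and allow at least 8 minutes. I'll hold that humidity for blanks, standards and panels, and pass nothing until a standard shows a clear m/z 101.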